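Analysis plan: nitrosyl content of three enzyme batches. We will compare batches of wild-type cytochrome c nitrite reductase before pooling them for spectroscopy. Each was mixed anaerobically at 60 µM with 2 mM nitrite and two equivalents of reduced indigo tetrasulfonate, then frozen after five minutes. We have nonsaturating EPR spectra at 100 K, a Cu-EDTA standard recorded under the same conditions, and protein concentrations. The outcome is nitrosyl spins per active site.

We will doubly integrate each baseline-corrected spectrum, convert the area to spin concentration using Cu-EDTA, and divide by active-site concentration.

Early freezing with scarce reductant underfills the site when an enzyme forms its nitrosyl slowly and leaks NO, as some active-site variants do. Those proteins call for excess NO donor after reduction and an hour or more of incubation. Our batches are wild type, which forms a stable nitrosyl within seconds. The five-minute samples are therefore suitable, and we will compare their occupancies as measured.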